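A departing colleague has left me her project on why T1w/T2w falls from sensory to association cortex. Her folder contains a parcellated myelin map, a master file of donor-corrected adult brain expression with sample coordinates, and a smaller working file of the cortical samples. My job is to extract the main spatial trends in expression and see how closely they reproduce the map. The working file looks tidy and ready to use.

The working file has already lost subcortex, brainstem and cerebellum. I want them back, because their strong contrasts help identify positional axes that are faint within cortex and can predict its myelination better. I will use the master file for partial least squares, relating centered expression to standardized (|x|, y, z) with roughly three components. Cortex gets selected afterward, when I interpolate the scores, average by parcel and regress T1w/T2w on them. Since the gain is known from only one atlas, her smaller file becomes my control, and I will bootstrap the R² difference.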